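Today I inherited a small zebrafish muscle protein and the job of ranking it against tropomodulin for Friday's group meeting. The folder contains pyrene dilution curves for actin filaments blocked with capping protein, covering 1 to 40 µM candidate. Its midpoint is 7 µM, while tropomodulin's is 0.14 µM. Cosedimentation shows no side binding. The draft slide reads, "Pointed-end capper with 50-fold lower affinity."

These curves only tell me how well it retains subunits. It might block incoming ones at a hundredfold lower dose, which would put it ahead of tropomodulin. The precedent is just one family in vitro, so I must measure that.

I'll grow barbed-end-capped seeds in 2 µM pyrene actin with each protein, starting near 2 nM, since even our lowest dose could be saturating. I'll normalize initial slopes to the untreated control and fit for half-maximal inhibition. The slide will show both rankings, with only the growth midpoint labeled as an apparent dissociation constant.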